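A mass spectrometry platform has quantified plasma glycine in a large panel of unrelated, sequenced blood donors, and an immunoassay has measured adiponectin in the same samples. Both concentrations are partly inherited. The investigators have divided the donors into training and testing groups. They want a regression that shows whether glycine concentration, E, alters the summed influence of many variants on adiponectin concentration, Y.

Consider how the data would arise if only the opposite modification existed:

E = h + gY + e.

Here h and g are genetic values and e is noise. For simplicity, let h, g, e and Y be independent and centered.

A training scan, Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E), picks up g's variants, so S_int = ΣbⱼGⱼ tracks g. The usual predictor, S_int×E, therefore resembles

gE = gh + g²Y + ge.

Its covariance with Y is Var(g)Var(Y), which is positive although glycine modifies nothing. Robust standard errors leave this bias untouched.

By contrast, Cov(gh, Y) = 0. We therefore estimate h by training E ~ dⱼGⱼ and forming S_E = ΣdⱼGⱼ. With S_add = ΣaⱼGⱼ and all scores standardized, the testing model becomes

**Y ~ S_add + E + S_int + S_int×S_E + covariates.**

Test the product, keeping measured glycine as a main effect. The argument is symmetric, so repeat everything with the analytes exchanged and correct for both tests. Power depends on how well S_E predicts glycine, and an asymmetry does not establish causation.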